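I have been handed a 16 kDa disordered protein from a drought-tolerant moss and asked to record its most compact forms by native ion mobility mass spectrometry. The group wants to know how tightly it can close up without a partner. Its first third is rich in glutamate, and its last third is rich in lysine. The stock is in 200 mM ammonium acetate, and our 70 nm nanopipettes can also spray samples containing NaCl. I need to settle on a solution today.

Those oppositely charged ends probably pull the chain shut. Dissolved ions, including ammonium and acetate, would screen that attraction, giving me more highly charged, extended ions. Any tightening by sodium adducts would be too small to compensate. I will therefore minimise ionic strength, I = ½Σcᵢzᵢ², counting every ion's concentration and charge. That means exchanging into about 20 mM ammonium acetate without NaCl. The evidence for this behaviour is narrow, so I will also spray the stock under identical settings and compare compact fractions across all charge states, weighted by intensity.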